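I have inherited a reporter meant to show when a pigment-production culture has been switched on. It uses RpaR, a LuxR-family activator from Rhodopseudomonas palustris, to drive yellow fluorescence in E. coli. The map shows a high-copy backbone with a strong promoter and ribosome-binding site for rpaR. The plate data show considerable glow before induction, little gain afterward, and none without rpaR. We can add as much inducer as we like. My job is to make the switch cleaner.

Most people would try a medium ribosome-binding site, afraid of losing brightness. But RpaR may be so overabundant that this barely helps. Excess activator can fire without ligand and drag down induced output. I will go straight to BBa_B0033 for rpaR, nominally a hundredfold cut, and build something weaker too, leaving the reporter alone. I expect less leak, possibly more signal, and a higher half-maximal dose, which I can cover by adding ten to twenty times that dose. I am extrapolating from BjaR, so I will compare full curves against the original.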